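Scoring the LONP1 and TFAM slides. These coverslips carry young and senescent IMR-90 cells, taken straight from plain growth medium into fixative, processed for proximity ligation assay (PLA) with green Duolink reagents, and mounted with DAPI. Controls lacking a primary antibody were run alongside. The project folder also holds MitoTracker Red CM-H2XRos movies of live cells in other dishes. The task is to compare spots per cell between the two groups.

MitoTracker Red CM-H2XRos can lower PLA counts when it is loaded into the cells being counted. Here it went only into other dishes, so score these slides as usual.

1. Collect whole-cell z-stacks and make maximum projections, so that spots at every depth are included.
2. Apply one threshold chosen from the negative controls, so that both groups are judged alike.
3. Divide total spots by nuclei and compare the groups. No dye correction or repeat is needed.
4. Check mitochondrial content before interpreting a difference, since more mitochondria can mean more spots.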